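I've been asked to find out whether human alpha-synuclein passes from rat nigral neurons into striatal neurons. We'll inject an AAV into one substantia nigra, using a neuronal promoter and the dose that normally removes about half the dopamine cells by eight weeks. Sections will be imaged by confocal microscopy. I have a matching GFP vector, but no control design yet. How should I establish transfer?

I'd be looking for a selective process at a dose that kills the cells involved. Past the limit of tolerance, general damage can produce the readout by itself. I remember that streptozotocin picks off only insulin-producing cells in cultured pancreatic islets, until a slightly higher dose kills nearly everything, for reasons nobody knows. Selectivity under mild conditions promises little under harsh ones.

My equivalent assumption is that vector stays inside nigral axons. If crumbling terminals let it out, striatal neurons could make synuclein themselves, and I'd overcount recipients. The evidence for this is indirect and comes from tau in the mouse perforant pathway, so in rats it's a suspicion.

Still, released vector must be my leading alternative. GFP alone, however much I inject, can't argue for transfer, since a confined reporter can emerge downstream when its pathway dies. I'll run four groups: toxic synuclein, a verified subtoxic dose, GFP alone, and GFP with the toxic dose. Capsid, promoter and timing will match, as will total particles in the GFP groups. Striatal GFP only with degeneration would point to leakage. I'll favour transfer if synuclein appears there without GFP, despite degeneration and sensitive GFP staining.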